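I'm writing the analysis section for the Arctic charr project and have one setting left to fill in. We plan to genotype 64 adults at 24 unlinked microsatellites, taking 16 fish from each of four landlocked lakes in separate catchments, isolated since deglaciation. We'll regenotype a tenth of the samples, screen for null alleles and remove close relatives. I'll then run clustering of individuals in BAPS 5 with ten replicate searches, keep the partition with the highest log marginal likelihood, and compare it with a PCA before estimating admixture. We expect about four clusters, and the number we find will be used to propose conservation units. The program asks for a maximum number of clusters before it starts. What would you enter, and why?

BAPS treats that number as a ceiling and searches for the best partition at or below it. A generous value mostly costs computing time, whereas a tight one can determine your answer. If you entered four and got four, you could not tell whether the data preferred four or the program had been forced to merge distinct groups.

More than four is plausible here. The program groups fish by allele frequencies, seeking sets that look like randomly mating populations, and a single lake can hold two or more reproductively separate charr morphs. Isolation since deglaciation should make the lakes easy to distinguish, but it says nothing about divisions within them. A ceiling of four could therefore give a convincing cluster for each lake while concealing a population that deserves its own conservation unit. Ten replicates would all share that restriction, and the leading PCA axes would probably be dominated by differences between lakes. The admixture step would then inherit the same partition.

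The opposite risk is that extra room lets spurious groups appear. Families can resemble populations, and null alleles or scoring errors can mimic the homozygote excess of subdivision, but your removal of relatives, screening and regenotyping address those. Physical linkage is not a concern with these markers. The marginal likelihood also penalizes unnecessary clusters, so BAPS has no obligation to fill the places you allow. With 16 fish per lake, a rare morph could still be missed or represented by only a couple of individuals, and no setting will repair that.

I would enter 20 for each of the ten searches. The exact value is not special, but it allows five groups per lake, which is about as many as your sample could possibly support, and 64 fish will run quickly. I am confident it will leave ample room. In the methods, describe it as an upper bound set well above the expected number, to be raised if the best partition approaches it.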